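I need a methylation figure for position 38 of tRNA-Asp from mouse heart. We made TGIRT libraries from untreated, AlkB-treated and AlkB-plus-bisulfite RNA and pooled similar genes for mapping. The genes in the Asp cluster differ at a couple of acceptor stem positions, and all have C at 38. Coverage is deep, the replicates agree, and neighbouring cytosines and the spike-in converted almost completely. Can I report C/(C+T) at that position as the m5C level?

Yes, you can. Pooling creates false retention when some expressed members encode U at the queried position and that U carries a modification, such as D-loop acp3U, that TGIRT reads as C. Every gene in your cluster has C at 38, so there are no U-encoding transcripts to contribute. The acceptor stem differences do not affect this, and you need neither to separate the members nor to apply a mixture correction.

Count C and T at position 38 in each bisulfite replicate, using your normal mapping and base quality filters. Calculate C/(C+T) for each, then report the mean, the spread and the coverage. Give the spike-in conversion rate alongside them so readers can judge the background.

Position 38 of tRNA-Asp is an established m5C site, and the good conversion of nearby cytosines argues against local protection by RNA structure. Describe the value as the m5C level estimated by bisulfite sequencing for the tRNA-Asp cluster as a whole, since it averages over the expressed genes.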